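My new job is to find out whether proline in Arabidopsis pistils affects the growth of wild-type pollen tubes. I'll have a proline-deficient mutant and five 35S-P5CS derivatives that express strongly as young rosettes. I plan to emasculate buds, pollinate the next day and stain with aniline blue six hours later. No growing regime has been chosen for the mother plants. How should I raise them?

Everything I know about these lines comes from a stage before the organ I care about exists. If a source switches off during development, the later organ goes without, and the lack of an effect tells me nothing about what the product does.

That is a real possibility with 35S-driven P5CS, which can apparently become silenced around flowering. My instinct would be to pamper the plants, but on plain water the transgenic pistils could be as short of proline as the mutant's. Equal tube lengths would tempt me to call proline irrelevant, and culling the quiet lines could remove all five.

Mild salt can recover floral proline in such plants without evidently worsening their pollen defects. I couldn't have reasoned my way to that, as the mechanism is unknown and the evidence sparse. I'll apply 100 mM NaCl twice weekly from the onset of flowering to the last pollination, using buds formed during treatment. Wild type, mutant and transgenics will each have salted and unsalted sets. Whole inflorescences may not reflect pistils, so I'll assay at least three samples of each per group, and compare tubes only if salted transgenic pistils clearly contain more proline than salted mutant ones.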